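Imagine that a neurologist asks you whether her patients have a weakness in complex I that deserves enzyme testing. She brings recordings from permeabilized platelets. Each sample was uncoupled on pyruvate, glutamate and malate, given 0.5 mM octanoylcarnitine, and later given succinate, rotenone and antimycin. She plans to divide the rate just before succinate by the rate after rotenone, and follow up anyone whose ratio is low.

Notice that octanoylcarnitine went in after uncoupling and just before her numerator. In permeabilized platelets, that addition can pull NADH-linked flux down. Her denominator is measured with the NADH pathway blocked, so it need not fall in proportion. The protocol itself could make someone look deficient in complex I.

So what do you do? Move the numerator to the uncoupled plateau before octanoylcarnitine, subtract the antimycin rate from both terms, and recalculate. Confirm low ratios in runs that omit octanoylcarnitine, with controls treated identically. Normal rates after rotenone cannot tell you that the earlier reading was safe.

Could she just add back a fixed percentage? No, because the evidence is slim, and neither the size nor the mechanism is settled. She can measure the step herself against a vehicle injection.

Nor should she diagnose faulty fat oxidation from a dip. For that question, run a second, coupled chamber with ADP and 0.1 mmol/L malate, add octanoylcarnitine and then cytochrome c, and take the increase over the low-malate rate.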